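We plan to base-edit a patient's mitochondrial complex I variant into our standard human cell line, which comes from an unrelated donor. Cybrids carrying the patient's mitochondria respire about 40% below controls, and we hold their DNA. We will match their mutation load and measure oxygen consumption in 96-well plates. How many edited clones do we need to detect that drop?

You are taking an effect size measured for an entire genome and assigning it to one base. Sometimes that base causes harm only in company with an ordinarily benign variant, and then moving it alone shrinks or abolishes the effect.

The cybrids received all the patient's mtDNA, whereas your clones will keep another person's. They might respire normally, leading you to call the variant benign, and extra clones would share the same blind spot.

That is unproven for your variant, but in flies CoI T300I goes from temperature-lethal to essentially harmless when CoIII residue 109 is proline instead of leucine. Match the haplotype before assuming the effect. Sequence the whole mitochondrial coding region of the cybrids and candidate lines, and edit the closest match. Pilot a few independent clones against mock-edited controls, and calculate your numbers from that difference and its clone-to-clone spread.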